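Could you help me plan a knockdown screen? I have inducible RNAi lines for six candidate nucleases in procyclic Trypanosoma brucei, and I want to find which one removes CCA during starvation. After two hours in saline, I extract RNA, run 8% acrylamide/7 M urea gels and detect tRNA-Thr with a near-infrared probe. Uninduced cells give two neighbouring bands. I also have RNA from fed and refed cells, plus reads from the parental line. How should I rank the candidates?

The usual ranking rewards knockdowns that weaken the faster band, taken to be the shortened product. That would discard your best candidate. With this tRNA and gel, the CCA-less form is the slower band, even though it is three nucleotides shorter. Blocking trimming should weaken the top band.

Establish that once before screening. Deacylate starved, uninduced RNA, then ligate an adapter using a splint that pairs with the complete tail. The bottom band should shift away as intact tRNA is ligated, leaving the top band behind. Run an alkali-only lane to exclude charging, and use leader and trailer probes to exclude a precursor.

Next, confirm that the top band disappears in your refed RNA and that tailless reads increase on starvation. The two methods need only agree in direction.

If everything fits, score each lane as top / (top + bottom), ignoring tRNA halves. Rank lines by how far induction lowers that score relative to their own uninduced controls. Repeat the end test if you change the tRNA or gel recipe.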